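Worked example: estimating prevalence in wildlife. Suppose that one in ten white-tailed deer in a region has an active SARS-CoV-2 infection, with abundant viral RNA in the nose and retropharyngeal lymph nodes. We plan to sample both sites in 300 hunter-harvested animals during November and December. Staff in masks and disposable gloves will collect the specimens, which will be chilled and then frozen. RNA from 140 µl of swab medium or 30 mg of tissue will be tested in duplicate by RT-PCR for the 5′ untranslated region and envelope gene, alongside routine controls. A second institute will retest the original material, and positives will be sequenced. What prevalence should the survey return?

Let's start with 300 deer, of which about 30 should be infected, and ask what could move that count. With abundant RNA, two sampling sites, two targets and cold storage, we should miss very few.

What do our specimens experience that the controls don't? They pass through the hands of hunters and collectors, who might be infected. Extraction blanks never see that exposure, and the second institute receives the same material, so contamination at collection wouldn't cancel or disappear on retesting. Sequencing helps only partly, since deer can carry recently acquired human lineages. But to turn 10% into 15%, we would need about 15 of the 270 uninfected animals to be detectably contaminated. Only a small fraction of handlers will be shedding, our staff wear masks and gloves, and the lymph nodes stay enclosed until dissection. We might get a stray weak swab, but it would stand out against strong positives at both sites.

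We should also ask whether our deer match the population, and our positives match the definition of infection. Hunters may favour males, and RNA can linger in nodes after active infection ends. Either could nudge the figure upwards, but we have no stated reason to expect a large shift. Reporting results by sex and by sampling site would show whether either matters, particularly if many positives were weak and confined to nodes.

That leaves ordinary sampling variation. The standard error is the square root of 0.1 × 0.9 / 300, or about 1.7 percentage points, and somewhat more if infections cluster locally.

So we should expect a prevalence of about 10%, or around 30 positive deer, with roughly 95% of such surveys falling between 7% and 13%. Human contamination is unlikely to change that appreciably.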